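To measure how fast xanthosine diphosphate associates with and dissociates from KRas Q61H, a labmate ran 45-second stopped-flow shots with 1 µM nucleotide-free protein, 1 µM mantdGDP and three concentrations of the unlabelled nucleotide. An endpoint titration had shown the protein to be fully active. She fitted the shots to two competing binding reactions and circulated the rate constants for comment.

These rates need a 45-second shot without xanthosine diphosphate. KRas can act as though a quarter of it becomes able to bind only slowly, which an endpoint titration misses. Her model would count this as competitor binding and probably overstate the on-rate. That pool is inferred from fits, so she must check this preparation.

She should fit the new shot to numerically integrated one-step binding. If extra slow signal remains, she should add a pre-equilibrated, reversible step between non-binding and competent protein, then refit all shots, including this one, with common constants.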